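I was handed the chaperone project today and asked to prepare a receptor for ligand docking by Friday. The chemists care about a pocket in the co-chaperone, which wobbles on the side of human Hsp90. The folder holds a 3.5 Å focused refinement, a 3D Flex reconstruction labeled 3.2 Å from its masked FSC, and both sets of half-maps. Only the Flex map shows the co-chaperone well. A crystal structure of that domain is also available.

Docking needs real rotamers, and that masked number can't vouch for them. The halves share one deformation model, so overfitted noise could be sitting outside the mask. I'll compare unmasked FSCs from both sets of raw halves, right through to Nyquist.

If Flex alone shows lingering or returning high-frequency correlation, I'll use it only to position the co-chaperone, filtered to local resolution and comfortably coarser than the affected shells. The full model then gets restrained refinement against the focused map, and my pocket comes from the crystal structure. If Flex looks clean, local resolution sets my limit.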